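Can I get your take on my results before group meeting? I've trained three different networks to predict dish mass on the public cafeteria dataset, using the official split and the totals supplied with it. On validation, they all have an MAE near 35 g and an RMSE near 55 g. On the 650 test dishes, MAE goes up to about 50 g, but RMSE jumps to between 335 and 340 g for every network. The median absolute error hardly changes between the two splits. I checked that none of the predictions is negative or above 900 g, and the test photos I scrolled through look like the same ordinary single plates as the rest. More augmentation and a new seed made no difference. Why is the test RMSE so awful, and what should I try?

My best bet is one or a few hugely wrong test labels, since all three networks get the same RMSE and the median barely moves. A single dish off by about 8,500 g would explain the RMSE and add 13 g to MAE, nearly your whole increase. Predictions below 900 g can't miss an ordinary plate by that much.

1. Sort test dishes by labelled mass, looking for plates of several kilograms, and see whether those top every network's errors.
2. Compare their totals with the photos and any ingredient masses, looking for unit or decimal errors and sums that don't match.
3. Check the raw file. If it's sensible, fix your parsing or joins.

Hold off retraining. Correct labels only on independent evidence, never a large residual alone, and exclude those beyond repair. Rescore the same predictions and present both results: official for comparison with published work, corrected for accuracy. List the affected IDs, and screen the training and validation labels too.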